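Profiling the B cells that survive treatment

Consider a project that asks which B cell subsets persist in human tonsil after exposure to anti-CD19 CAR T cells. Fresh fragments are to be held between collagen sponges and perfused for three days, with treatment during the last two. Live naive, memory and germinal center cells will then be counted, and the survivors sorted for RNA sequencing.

A survivor profile is informative only if the culture itself preserves the cells. Between sponges, perfused tonsil releases immune cells into the medium and declines in viability, so the sorter receives a population already depleted by its mounting. Agarose keeps more cells in the tissue and more of them alive.

For each chamber, surround four 3 mm cubes with 300 µL of 0.5% agarose at 40 °C and allow it to set. Supply 10 mL of medium with IL-2 and IL-7, alternately infusing and withdrawing 3 mL at 1 mL/min, with five-second pauses. Introduce one million CFSE-labeled CAR T cells after 24 hours and collect the tissue after another 48.

The gel stays on throughout. CAR T cells reach the embedded tissue and lower its live B cell count, while making up a few percent of its cells at most. This dosing procedure has not been compared with alternatives, and the gel might limit entry or influence behavior. Verify entry in sections, and define persistence against identically embedded tissue from the same donor given untransduced T cells.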